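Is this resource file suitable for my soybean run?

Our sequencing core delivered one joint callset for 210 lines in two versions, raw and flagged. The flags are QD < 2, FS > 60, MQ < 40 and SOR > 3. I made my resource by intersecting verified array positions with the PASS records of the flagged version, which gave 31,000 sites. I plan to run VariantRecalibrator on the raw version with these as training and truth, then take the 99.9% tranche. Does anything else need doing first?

No, you can run it as described.

The usual worry with an array resource is that verification says nothing about how well your own reads cover each marker. If the list includes positions that are poorly mapped or strand-biased in your data, the model takes them as good examples. A 99.9% tranche then has to reach far down the scores to recover nearly all of them, and many false calls come along.

Your list was drawn from the PASS records of the same joint calls, so markers failing those four tests are already absent. Filtering it again would return the same 31,000 sites.

Set training=true and truth=true for the resource. A prior of 13 corresponds to about 95% confidence. Keep the raw version as your input, since the model needs to see poor calls too. DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff are reasonable starting annotations. Then run ApplyVQSR in SNP mode at 99.9 and inspect the output as you normally would.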